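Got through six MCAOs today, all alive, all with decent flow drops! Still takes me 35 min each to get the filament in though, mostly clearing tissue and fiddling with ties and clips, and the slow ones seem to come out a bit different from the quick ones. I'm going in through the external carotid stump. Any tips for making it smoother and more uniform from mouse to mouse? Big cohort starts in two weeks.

Six out of six with good drops is a solid base. The difference you're seeing could well be anaesthetic time, since longer isoflurane exposure affects blood pressure, temperature and infarct size. Longer carotid clamping and extra handling may contribute too. Aim for a repeatable time, around 20 to 30 minutes with the steps below, with consistency mattering more than speed.

Most of the saving comes from preparation and exposure. Before induction, lay out precut 6-0 or 7-0 silk and a short-coated filament (about 1.5 mm) marked at 9 to 10 mm. Extend the neck over a small roll, make a midline incision, part the salivary glands bluntly and retract the sternomastoid with a hook. Spread along the vessels, keep them moist and clear only what you need, staying off the vagus. Cauterising the superior thyroid and occipital arteries is quicker than tying them.

Place every tie before opening the vessel, in the same order each time. Tie the external carotid as far distally as possible for a long stump, leave the tails as a handle, and put a loose loop at its base. Retract the posterior digastric laterally and put a slipknot on the pterygopalatine to limit collateral flow, releasing it at reperfusion. Tension the stump sutures to control bleeding, nick the stump, insert the filament and snug the loop. Divide the stump and pull it caudally into line with the internal carotid. Resistance at around 5 to 6 mm usually means you're heading into the pterygopalatine, so withdraw and aim more medially.

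Leave the common and internal carotids open during occlusion. In many C57BL/6 mice the posterior cerebral artery depends on them, so closure, like a long coating, can add hippocampal and thalamic infarcts and roughly double the lesion. The benefit varies between labs, so pilot a few mice first, checking for a flow drop over 80% and clean posterior sections.

For uniformity, hold core temperature at 37°C, use the same isoflurane setting, around 1.5%, and time occlusion from the flow drop. Treat the common carotid identically in every mouse, and log anaesthetic and any clamp times so you can check them against outcome.

Spend this week rehearsing on cadavers, filming a run to see where the minutes go, then run the pilot and freeze the protocol. Entering through the common carotid is quicker but usually sacrifices that vessel and alters reperfusion, so I wouldn't switch now. Randomise treatments within each day so your improving speed doesn't favour one group.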